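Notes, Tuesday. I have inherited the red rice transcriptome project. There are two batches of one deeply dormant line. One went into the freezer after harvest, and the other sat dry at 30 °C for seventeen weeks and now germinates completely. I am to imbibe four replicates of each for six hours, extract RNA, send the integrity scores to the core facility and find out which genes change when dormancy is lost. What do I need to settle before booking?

Seeds afterripened this way can germinate perfectly and still give an RNA Integrity Number (RIN) roughly two units below that of dormant seeds. If my frozen batch reads 8 to 9, I should expect 6 to 7 from the other. I cannot count on a longer soak to close the gap. The basis for that estimate is slim, so I will pilot both batches.

My first call is to the core, because a cutoff of 7 could cost me half the comparison. I need them to take values around 6 and use one suitably tolerant preparation for everything.

I will extract both batches in the same session. If only the stored replicates are low, and evenly so, I will accept that as the treatment. Poor controls, scattered scores or readings well under 6 would send me back to the bench.

RIN will be confounded with dormancy, so using it as a covariate could cancel what I am looking for. I will add a week's incubation too cold for germination, to see whether low-RIN samples diverge regardless of condition.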